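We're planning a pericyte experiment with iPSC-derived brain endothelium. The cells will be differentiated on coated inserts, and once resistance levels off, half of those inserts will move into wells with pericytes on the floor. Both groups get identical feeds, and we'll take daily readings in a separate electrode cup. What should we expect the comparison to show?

The usual worry is that pericytes add resistance of their own, but yours stay behind when the insert goes into the cup.

I'd also ask whether setup has disturbed the control, since a reaction to handling can masquerade as normal behaviour. Merely sealing a pipette onto a cultured neuron makes some neighbours more excitable for minutes. With your cell type, dissociating and replating without 24 hours of 10 µM Y-27632 can halve resistance, even in fresh cells, and pericytes then get credit for induction when they have repaired the damage.

But that needs a replating step, and your endothelium forms on the filter where it is measured. It has no reattachment to struggle through, so run the experiment as written. Pericyte effects are mixed, and you may see little change, but a reproducible rise above your steady monocultures can be read as tightening by pericytes.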